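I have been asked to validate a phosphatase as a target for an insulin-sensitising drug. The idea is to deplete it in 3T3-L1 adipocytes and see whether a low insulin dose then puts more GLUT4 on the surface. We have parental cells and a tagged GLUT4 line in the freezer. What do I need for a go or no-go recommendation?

Most people would thaw the tagged line. But one such 3T3-L1 line misses most knockdown effects on native surface GLUT4, even with modest overexpression, normal fractionation and normal Akt inhibitor sensitivity. A flat result could make me abandon a good target. I could use ours provisionally if Rab10 and Trarg1 knockdowns hit both lines equally, but a no-go would still need parental cells. So I will start there, staining live with LM048 after 0, 0.5 or 100 nM insulin and measuring total GLUT4 to separate abundance from trafficking.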